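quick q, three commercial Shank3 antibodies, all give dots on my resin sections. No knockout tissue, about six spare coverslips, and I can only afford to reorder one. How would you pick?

I'd pick the one whose dots most reliably sit on PSD-95 and beside a presynaptic marker. Almost any antibody gives dots on resin, so location tells you much more than brightness.

Use three coverslips first, one per antibody, ideally from the same block of cortex, hippocampus or striatum. Costain with a trusted PSD-95 antibody plus synapsin or VGluT1, choosing hosts that don't clash. Start each candidate at about 5 to 10 µg/mL, or 1:100 if the concentration isn't given, overnight at 4 °C, and keep Shank3 in the same channel. If you can isolate a few sections with a hydrophobic pen, leave the Shank3 primary off those as a control.

Image at least ten serial sections. Good puncta persist through two or more thin sections and are scarce over nuclei, vessel lumens and empty resin. Threshold each image relative to its own mean and standard deviation, and drop single-section specks. Count both the fraction of Shank3 puncta touching PSD-95 and the fraction of PSD-95 puncta with Shank3, which give you rough measures of specificity and sensitivity. Repeat with the Shank3 image rotated 90 degrees to see what chance alone produces. I'd favor specificity, since not every excitatory synapse will label. Counted this way, it also tends to hold steady as a good antibody is diluted, because synaptic and stray dots fade together, so you can rank them before titrating.

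Spend two more coverslips on the best two at a different dilution, more dilute if they were noisy and stronger if sparse, and keep the last to check the new vial. Choose the working dilution by sensitivity, since an overdiluted stain can look just as specific while missing most synapses. If the finalists have different hosts and epitopes, stain them together, as agreement is good evidence.

The catch is that an antibody recognizing Shank1 or Shank2 would pass these tests too. Break a tie with sensitivity and published knockout validation or cross-reactivity data, and check the epitope, because Shank3 has several isoforms and antibodies can miss some. If it's still level, take a monoclonal for consistency between lots. If none beats the rotated control, save your money and ask vendors for trial samples of something else.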